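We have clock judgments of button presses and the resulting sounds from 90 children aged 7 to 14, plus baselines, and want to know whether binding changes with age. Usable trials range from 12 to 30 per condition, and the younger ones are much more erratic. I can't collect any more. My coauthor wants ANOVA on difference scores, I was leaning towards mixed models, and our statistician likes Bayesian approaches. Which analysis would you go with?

I'd fit a Bayesian mixed model to the single trials, letting residual variance differ by age and child. A default mixed model handles unequal trial counts but assumes everyone is equally precise.

1. Wrap the errors around the clock and keep all 90 children, with age continuous and standardised.
2. Fit press and tone judgments separately, since they may develop differently. In brms, use bf(error ~ condition * age + (condition | child), sigma ~ condition + age + (1 | child)), with the Student-t family to absorb wild reports.
3. Use weak priors, such as normal(0, 100) for effects in milliseconds, remembering that sigma is on a log scale. Run four chains of 4,000 iterations, and check that R-hat is below 1.01 and simulated data resemble the youngest children's.
4. Report the condition by age interaction in milliseconds per year with its 95% interval. Stronger binding is positive for presses and negative for tones.
5. Check whether younger children report the wrong event more often, which shifts both means inward by roughly the error rate times the delay. Fit each child's untrimmed reports as a mixture of their two baseline distributions, separated by the delay, and compare with no-binding and causal-inference models. Report the age effect with and without children favouring the mixture. These fits may be inconclusive with so few trials, so test them on simulated data first.

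For your coauthor, also regress the difference scores on age with robust standard errors, which avoids losing power to age bins and will probably agree. If reviewers want p values, glmmTMB can also model variance by age.

Ninety children gives decent power only for correlations of about 0.3 or more, so a null result won't exclude modest change.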